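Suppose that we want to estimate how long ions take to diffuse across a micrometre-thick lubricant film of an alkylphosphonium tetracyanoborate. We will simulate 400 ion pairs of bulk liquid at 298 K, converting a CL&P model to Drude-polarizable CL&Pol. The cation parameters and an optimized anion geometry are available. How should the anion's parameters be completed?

The anion has interior atoms, and their charges are going into a model that responds to local electric fields. Charges are usually fitted to the potential outside a molecule, which says little about atoms hidden within it. An error there may be tolerable with fixed charges, but induced dipoles probably magnify it.

Here the boron and four carbons lie beneath the nitrogens. That tells us where to look, although the outcome has to be known: with CHELPG potential-fitted charges, polarizable tetracyanoborate aggregates, and both ions diffuse about four to seven times too slowly, even when the fixed-charge model seems sound. Our crossing time would be too long by that factor.

Use atomic dipole moment corrected Hirshfeld (ADCH) charges, calculated from the anion's wavefunction in Multiwfn. Average equivalent atoms and keep the total at −1. Enter the values before adding Drude particles, so that each core and its Drude sum to the ADCH charge. Scale Lennard-Jones well depths for cation–anion interactions only, since scaling like-ion pairs too makes diffusion ten to twenty times too fast. Compare density and diffusion with experiment before calculating the crossing time.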